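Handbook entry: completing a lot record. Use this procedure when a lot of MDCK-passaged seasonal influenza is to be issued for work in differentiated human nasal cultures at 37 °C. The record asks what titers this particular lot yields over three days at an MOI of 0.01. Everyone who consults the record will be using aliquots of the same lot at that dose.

1. Confirm what the record asks. Ranking a passaged isolate against a rescued virus needs several doses, since the isolate can lag at 0.01 and match at 0.001. This record describes one lot at one dose, so any suppressed growth belongs in the answer.
2. Count the cells on a spare insert and multiply by 0.01, which gives the TCID50 that users will apply.
3. Infect three inserts to capture variation between cultures.
4. Titrate daily washes for three days to cover the requested period, and enter the results as this lot's yield at 0.01.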